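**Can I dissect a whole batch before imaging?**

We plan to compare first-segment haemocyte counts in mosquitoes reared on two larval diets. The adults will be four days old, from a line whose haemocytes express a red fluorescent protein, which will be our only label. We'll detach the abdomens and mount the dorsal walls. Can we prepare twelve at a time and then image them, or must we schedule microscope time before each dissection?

**Best answer**

Cutting next to a counting area can be troublesome, because damaged tissue may absorb a label and obscure the cells beside it. Injected CM-DiI does this in torn mosquito flight muscle. Anyone using it in segment one has to count through the intact cuticle first, and arrange the day accordingly.

That uptake requires a dye in the preparation, and yours contains none. Your signal is a protein made inside the haemocytes, and tearing muscle won't make the fibres express it.

You can therefore dissect first and image afterwards. Include both diets in each batch of twelve, keep the time from mounting to imaging similar, and treat each mosquito as one observation.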